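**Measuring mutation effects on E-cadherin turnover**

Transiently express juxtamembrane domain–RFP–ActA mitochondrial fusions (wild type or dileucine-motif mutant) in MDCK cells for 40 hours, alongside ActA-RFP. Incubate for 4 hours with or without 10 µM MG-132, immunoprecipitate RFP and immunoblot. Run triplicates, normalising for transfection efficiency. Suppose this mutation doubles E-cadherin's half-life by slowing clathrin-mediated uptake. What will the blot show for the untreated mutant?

My first thought is that doubling a protein's half-life should roughly double its steady-state level, provided synthesis is unchanged. But that only carries over to this blot if the fusion is lost through the step that the mutation slows.

Here that step is clathrin-mediated uptake from the plasma membrane. The ActA anchor puts the fragment on the mitochondrial outer membrane, facing the cytosol, where it does not undergo clathrin-mediated endocytosis. It can still bind cytosolic partners, be ubiquitinated and be degraded by the proteasome, but the wild-type fusion has no uptake for the mutation to slow. That removes the whole basis of the predicted twofold difference.

I wonder whether some fusion could reach the cell surface and restore the effect. A large share would have to be mistargeted and turned over there to shift the total appreciably, which is unlikely with a working ActA anchor. The substitution might also alter p120 binding or recognition by a ubiquitin ligase. That would be a separate effect, though, and nothing in the stated mechanism predicts it. If I saw a difference, I couldn't attribute it to endocytosis.

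I therefore expect the untreated mutant band to be about as strong as the untreated wild-type band after normalisation, with no doubling. If the fragment drives proteasomal turnover, both should be weaker than ActA-RFP and rise similarly with MG-132. That result would not mean the dileucine motif is irrelevant to E-cadherin stability. To detect the supposed effect, I would put the mutation into full-length E-cadherin, confirm that it reaches the surface, and measure internalisation and half-life by surface biotinylation and chase.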